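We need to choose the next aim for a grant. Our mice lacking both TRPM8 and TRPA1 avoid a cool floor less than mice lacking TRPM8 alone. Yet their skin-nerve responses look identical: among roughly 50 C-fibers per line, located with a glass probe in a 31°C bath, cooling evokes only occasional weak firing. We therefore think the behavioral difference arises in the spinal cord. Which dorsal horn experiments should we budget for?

Budget first for another round of skin recordings, because the spinal aim assumes equal peripheral input. Fifty units can miss a class as common as 6%, even a mechanosensitive one. If rare, vigorous cold fibers survive in just one line, your recordings could still look identical.

In both lines and wild types, hold the skin at 33–35°C with rapid flow, since 31°C may conceal warm-threshold fibers. Record from fine filaments while sweeping a 1 cm³ ice cube slowly over the corium without touching. Ring each briskly responding spot, confirm a single unit, rewarm it, cool to about 7°C over 60 seconds, and test it mechanically. Cover at least 100 filaments per knockout and count every negative. Keep a probe-found sample from the same baseline for responder percentages, and compare response strength within each search.

If strong fibers are depleted in the double knockout after equal effort, propose a peripheral aim and test TRPA1 dependence with an antagonist, as small counts are only suggestive. If both searches show similar input, the spinal aim is better justified.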